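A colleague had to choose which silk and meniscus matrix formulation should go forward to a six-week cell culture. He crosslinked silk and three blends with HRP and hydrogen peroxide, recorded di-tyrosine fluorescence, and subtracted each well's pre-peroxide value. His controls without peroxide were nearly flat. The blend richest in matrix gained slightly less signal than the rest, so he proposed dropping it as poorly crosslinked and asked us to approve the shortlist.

Subtracting initial values assumes a steady background, but reacting matrix can dim for some ten minutes, especially with more peroxide. His flat controls cannot reveal this, and silk's rise could conceal it.

Before rejecting the blend, he should run each matrix concentration alone with both reagents, zero each trace at its trough, and compare each blend with its components' summed gains, allowing that they may not be additive. The loss within blends is unknown. If adding the matrix-only drop to their plateaus changes his ranking, the choice remains unresolved.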